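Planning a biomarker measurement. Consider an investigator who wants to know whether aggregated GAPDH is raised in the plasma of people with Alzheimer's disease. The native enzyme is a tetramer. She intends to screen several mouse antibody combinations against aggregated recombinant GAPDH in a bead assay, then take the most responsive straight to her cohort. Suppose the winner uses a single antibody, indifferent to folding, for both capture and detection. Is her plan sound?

A sandwich built from one antibody can register anything bearing two accessible copies of its epitope, whether or not it is an aggregate. Moreover, a screen in buffer says nothing about plasma background. In plasma p53 assays, such a pair can be the brightest on recombinant aggregates yet barely distinguish patients from controls. Native oligomers and bridging anti-mouse antibodies are both possible explanations. For GAPDH, the same failure is a risk that her plan leaves unchecked.

The missing step takes about one plate. She should compare the combinations, including her favourite and ideally one with an unfolding-dependent detector, on about ten case and ten control plasmas.

High controls call for two separate retests: one with excess non-immune mouse IgG, and one with isotype-matched irrelevant capture beads. If the first removes the signal or the second reproduces it, she should block more effectively and compare again. If neither does, native oligomers are more credible, although identification requires size fractionation.

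She should keep her favourite if it holds controls near the blank and resolves the groups, and otherwise adopt the combination that resolves them best, regardless of brightness.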